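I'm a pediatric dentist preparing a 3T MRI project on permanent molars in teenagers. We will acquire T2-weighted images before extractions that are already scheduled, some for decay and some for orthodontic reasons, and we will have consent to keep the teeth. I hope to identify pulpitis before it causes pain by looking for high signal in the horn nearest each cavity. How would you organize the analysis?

A T2-weighted image gets its signal largely from mobile water, so pulp can look bright whether or not it is inflamed. In young rats at 7T, sound horns almost always do, and horns with early inflammation look similar. This has not been established for teenagers at 3T, but it could defeat your criterion, so check for it first.

Use one protocol throughout, and have age-matched sound and carious molars scored by readers unaware of the grouping. After extraction, stain a few sound teeth for CD43 and CD68 beside a deeply carious positive control. Should sound horns prove bright yet uninflamed, report an isolated bright horn as neither confirming nor ruling out pulpitis. That result would not explain the brightness. With any other result, test brightness against histology before adopting it.

Measure lesion depth independently by micro-CT. Then examine whether deep lesions show broader coronal brightness than controls and whether exposures show darkening, as inflamed rat pulp does. The diagnostic accuracy of those visual signs is still unsettled.

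For the early disease you care about, make histology the primary outcome.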